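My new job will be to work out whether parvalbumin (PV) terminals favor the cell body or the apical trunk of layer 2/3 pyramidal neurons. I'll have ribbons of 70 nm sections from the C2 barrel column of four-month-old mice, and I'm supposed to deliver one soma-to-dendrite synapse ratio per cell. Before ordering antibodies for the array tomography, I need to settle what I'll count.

I should call synapses without making gephyrin a condition. My rule will be a PV bouton with GAD, VGAT and synapsin through two or more consecutive sections, plus GABA-A receptor α1 right against it in one.

PV plus gephyrin would be the cheaper order, but in this tissue it loses about one dendritic synapse in ten and between one in five and one in three on the soma. A true tie would read as roughly 0.75 to 0.9, and I'd announce a preference for the trunk that isn't there. Why cell bodies fare worse is an open question that I don't need to answer to count them.

I can't presume α1 is complete or fairer, either. With both postsynaptic channels off, I'll mark about 100 PV/VGAT contacts on these somata and 100 on their trunks. Then I'll tally how often each marker is missing at each location, and shift the channels to see how much apposition is accidental.

I'll order all six antibodies and give gephyrin its own descriptive column in the spreadsheet.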